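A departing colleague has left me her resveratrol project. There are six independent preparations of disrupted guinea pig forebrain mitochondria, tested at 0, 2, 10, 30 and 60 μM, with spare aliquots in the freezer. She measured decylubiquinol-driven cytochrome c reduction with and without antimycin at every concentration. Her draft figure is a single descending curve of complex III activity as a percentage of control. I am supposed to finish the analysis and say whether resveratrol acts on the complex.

A quick write-up would call that curve inhibition, when it could descend with no fall in the total rate at all. Resveratrol is redox-active. If it reduces cytochrome c, oxidizes the quinol or shuttles electrons between them, it competes with the enzyme, and the background may differ between blocked and working cuvettes. Her dose-matched blanks cannot correct that. The evidence that resveratrol raises this background at tens of micromolar is thin and the mechanism unsettled, so I need to find the size and threshold in our own traces.

First, I'll extract the initial total rate T and the antimycin rate B for every preparation and dose, and compute S = T − B.

Second, I'll subtract each preparation's own vehicle values and put confidence intervals on the changes across the six preparations. Since ΔS = ΔT − ΔB, I can see how much of the loss belongs to the background.

Third, I'll replace her main figure with T, B and S against dose, all in nmol/min/mg.

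Fourth comes the decision that matters most, which is identifying the rate that moved. A decline in T with B flat supports inhibition. A climb in B with T flat points to interference. A decline in T alongside a climb in B could mean both. If the interval for ΔT is broad, I cannot claim that T was flat.

Fifth, if B climbs, I'll run resveratrol without mitochondria, with cytochrome c alone, quinol alone and the pair. Finding nothing would still allow a bypass that needs mitochondrial material.

Sixth, I'll check oxygen consumption before concluding anything about catalysis, because a side reaction could also cover up real inhibition.

If the background accounts for the loss, I'll write, "The antimycin-sensitive rate decreased because the insensitive rate increased, suggesting nonspecific electron transfer without establishing inhibition." If B is stable and the enzyme-free controls show no compound effect, her ordinary subtraction stands.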